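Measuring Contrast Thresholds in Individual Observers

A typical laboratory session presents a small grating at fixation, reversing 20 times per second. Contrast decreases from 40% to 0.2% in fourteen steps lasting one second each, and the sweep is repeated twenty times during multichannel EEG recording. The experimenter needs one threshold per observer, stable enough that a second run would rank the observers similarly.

Threshold detection depends on the ratio of response to noise, and the reference affects both. A whole-head average preserves amplitude but also retains widespread posterior activity. A small occipital reference approximates a Laplacian, canceling this common activity while sparing part of a focal response. Smaller amplitudes can therefore yield higher z-scores and more repeatable thresholds.

First repair faulty channels and verify a compact peak near Oz on an average-referenced map. Then subtract the mean of Oz, O1, O2, POz and Iz from every channel.

Average the sweeps in the time domain and obtain each step's amplitude spectrum. Calculate z = (A − M)/SD, where A is the 20 Hz amplitude and M and SD describe six bins on either side, omitting the adjacent pair. Keep the one electrode with the greatest mean z over the first seven steps. The threshold is the final nonsignificant step for which at least three of the preceding four exceed 2.33.

The advantage may vanish for broad or lateralized responses. It is not established for spatial frequency reliability or across days, so compare both references on repeated runs.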